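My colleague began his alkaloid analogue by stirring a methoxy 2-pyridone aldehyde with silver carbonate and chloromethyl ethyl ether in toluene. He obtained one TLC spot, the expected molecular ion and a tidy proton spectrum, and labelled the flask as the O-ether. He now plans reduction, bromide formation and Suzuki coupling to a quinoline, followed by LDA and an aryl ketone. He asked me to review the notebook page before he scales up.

Hold the scale-up and record a carbon spectrum, because this product is probably N-alkylated. The silver rule comes from ordinary alkyl halides and can reverse completely with chloromethyl ethyl ether. His present data fit either isomer. A protecting-group methylene near 91 ppm would support his label, whereas 71–78 ppm points to nitrogen. HMBC cross-peaks to both carbons beside nitrogen would confirm that.

The mistake would surface only four steps later, when the N-protected pyridone could turn the customary wine-purple with LDA and still deliver no adduct.

If the label is wrong, he should start again without silver and replace toluene, since low polarity also favours nitrogen. He should treat the pyridone, at 0.3 M in dry DMF, with diisopropylethylamine (2 equivalents) and then the volatile, carcinogenic chloromethyl ether (3 equivalents) in a hood. After 3 hours at room temperature, he can add water, extract into ethyl acetate and separate on silica. About four parts O-ether to one of N-isomer is plausible. Support for that figure is slim, so he should first check a small batch by crude NMR.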